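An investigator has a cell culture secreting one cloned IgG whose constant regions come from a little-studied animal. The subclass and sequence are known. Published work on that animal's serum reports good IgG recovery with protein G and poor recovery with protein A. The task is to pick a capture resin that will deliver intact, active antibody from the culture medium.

Both resins grip IgG mainly at the CH2–CH3 junction, so capture depends on the residues there. Those residues can differ between subclasses. Recovery from serum is therefore a sum, over subclasses, of abundance multiplied by the fraction captured. A small sum does not require every subclass to bind poorly, and a cloned antibody represents only one of them.

It follows that serum cannot rule out protein A. Black flying fox IgG1 illustrates this: the recombinant antibody purifies on both resins although flying fox serum prefers G, a discrepancy whose cause remains unconfirmed.

Use evidence about the cloned subclass instead. Lacking that, compare its resin contact residues with those of human IgG1, and try protein A if that footprint is largely preserved. Load under capacity, wash at pH 7.4, elute at pH 3.0 and neutralise promptly.

Because conservation does not guarantee capture, trace the heavy chain, which carries the Fc, through load, flow-through and eluate. Substantial unbound intact antibody calls for protein G. Finally, verify the product's size and antigen binding.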